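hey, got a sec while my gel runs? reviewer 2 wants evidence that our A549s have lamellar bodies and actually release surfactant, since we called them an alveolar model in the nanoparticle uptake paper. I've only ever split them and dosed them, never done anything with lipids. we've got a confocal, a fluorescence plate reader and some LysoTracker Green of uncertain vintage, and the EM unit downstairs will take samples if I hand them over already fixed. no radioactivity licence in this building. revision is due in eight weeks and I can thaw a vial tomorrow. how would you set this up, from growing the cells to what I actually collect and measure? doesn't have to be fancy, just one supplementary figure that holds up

Eight weeks is enough, so thaw tomorrow. Expand for a week, then seed about 3,000 cells per square centimetre in low-glucose DMEM with 10% serum, feed three times weekly and collect on day 7. Secretion peaks around then, and cultures left for weeks secrete poorly and start dying. The exact peak is uncertain, so compare days 4, 7 and 10 first. Then stagger three cultures a few days apart. Include cells grown exactly as in your paper, because those are the ones your claim rests on.

Book EM now, as it's your convincing evidence. Use their fixative, typically 2.5% glutaraldehyde in 0.1 M cacodylate, and look for concentric lamellae. These may form later, so keep a spare dish growing. Add live confocal images with 75 nM LysoTracker for 30 minutes. Test your old stock this week, and remember it also stains lysosomes.

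For release, order a fluorescent phosphatidylcholine assay kit. Wash six-well cultures thoroughly, since serum contains PC, then add 1 mL serum-free, phenol-red-free medium with vehicle or 100 nM PMA for three hours. Collect it, spin out cells at 300 × g for five minutes, and do a Bligh and Dyer chloroform/methanol extraction to concentrate the lipid and remove interfering choline. Dry, redissolve in kit buffer and normalise to cell protein. Include medium blanks and an LDH assay for leakage. Practise early, pooling wells if the signal is faint.

Show EM, confocal and stimulated PC release. If only the cells grown the new way pass, repeat one key uptake experiment in them or call the originals an alveolar-derived carcinoma line.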